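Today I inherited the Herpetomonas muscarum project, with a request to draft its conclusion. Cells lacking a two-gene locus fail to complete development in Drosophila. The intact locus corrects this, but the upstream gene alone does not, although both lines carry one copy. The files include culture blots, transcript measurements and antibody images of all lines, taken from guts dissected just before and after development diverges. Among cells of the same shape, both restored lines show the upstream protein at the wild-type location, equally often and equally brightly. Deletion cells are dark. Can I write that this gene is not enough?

What I need to know is whether the protein was present where rescue failed. I would doubt that if I had only the blots and the RNA. These organisms do most of their regulation after transcription, and even a construct at the native locus can behave well in a flask, make transcript in the insect and yield no detectable protein there.

The antibody images, however, are of cells taken out of flies. They compare like stages, the deletion supplies the background, and the benchmark is a rescuing line with the same copy number. The earlier dissection also shows that the protein was in place before the lines parted ways. The construct is therefore delivering its product in the gut, and I have no reason to order more infections or redesign it.

I will draft the conclusion now: "The upstream gene alone was insufficient to restore development in the locus deletion, despite appropriate protein expression in the fly." The stage counts and gut images will go together in the main figure.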